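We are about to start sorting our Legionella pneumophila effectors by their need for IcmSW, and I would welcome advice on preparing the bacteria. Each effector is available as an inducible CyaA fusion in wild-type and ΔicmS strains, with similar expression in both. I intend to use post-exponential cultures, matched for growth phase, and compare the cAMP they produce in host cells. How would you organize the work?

Move the harvest forward to late exponential phase. Your mutant will degrade DotL, the secretion system's coupling protein, as stationary phase begins, so even matched cultures can make independent effectors look dependent. Secretion is already operational in growing cells. Give early exponential cultures IPTG for around 2.5 hours, then infect while their density is still increasing and DotL blots remain equal between strains. Run RalF as your independent control and SdeA as your dependent one. Of those two, only SdeA should drop. If equally expressed RalF drops too, use younger cultures.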